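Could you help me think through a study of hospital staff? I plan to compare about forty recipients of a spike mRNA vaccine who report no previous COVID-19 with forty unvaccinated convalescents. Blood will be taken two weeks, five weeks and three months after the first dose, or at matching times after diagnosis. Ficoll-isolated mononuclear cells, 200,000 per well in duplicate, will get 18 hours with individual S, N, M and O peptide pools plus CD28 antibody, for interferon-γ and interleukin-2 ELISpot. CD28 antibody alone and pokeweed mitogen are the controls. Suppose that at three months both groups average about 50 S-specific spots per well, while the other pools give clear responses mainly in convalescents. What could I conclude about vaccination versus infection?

The first thing I would ask is whether the vaccinees' spike response really comes from the vaccine. Hospital staff can have unnoticed infections, seasonal coronaviruses leave cross-reactive T cells, and you have no pre-vaccination sample. To change the comparison, though, these would have to supply a good share of 50 spots per well, or 250 per million cells, across forty people. Cross-reactive responses in an overnight assay are usually only a few spots at this cell input. Widespread silent infection should also produce N, M and O responses, which you see mainly in convalescents. A few vaccinees may have been infected, and you can check that the result holds without those who respond to non-spike pools or have anti-N antibody, but they are unlikely to explain the average.

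Timing also deserves a thought. If a second dose is given at three or four weeks, the vaccinees are only about two months from their last antigen exposure at the final visit, whereas convalescents are about three months from theirs. T cell contraction has generally slowed by then, so I would expect a modest effect. It limits claims about durability, but the comparison at the stated time remains valid.

You could conclude that, three months after the first dose or diagnosis, vaccination and infection leave similar frequencies of circulating spike-reactive, cytokine-secreting T cells, while infection gives a response to a broader set of viral proteins, as expected when the vaccine encodes only spike. Report each cytokine separately after subtracting the CD28-only background, and give the confidence interval for the group difference to show how close "similar" is. The result would not establish equal protection, equal longevity, or the same CD4 and CD8 composition, and it says nothing about T cells resident in the airways.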